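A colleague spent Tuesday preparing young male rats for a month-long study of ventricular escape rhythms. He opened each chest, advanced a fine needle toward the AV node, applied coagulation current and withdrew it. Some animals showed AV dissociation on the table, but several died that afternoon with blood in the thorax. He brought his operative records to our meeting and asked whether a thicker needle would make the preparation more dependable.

Lasting AV block does not require puncturing the heart, because heat applied at the surface can reach the node. His losses fit the usual behavior of an energized needle, which adheres to muscle and rips it on removal. A thicker one may give more immediate block while causing just as much bleeding.

He should switch to a smooth, rounded wire 0.8 mm across. Bluntness alone is insufficient, since a 2 mm end usually contacts the aorta, with fatal results. After moving the right auricle aside with a cotton swab, he should lay the wire gently on the myocardium between the fat pad and aorta, clear of the vessel. He should then apply 25 W in coagulation mode for 3 seconds, repeating once if block is absent a minute later, and watch closely for two hours.

Needles have worked in some hands, and the evidence is mixed. He should verify the change in a small batch, dividing the number still blocked at four weeks by the number operated on, deaths included.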